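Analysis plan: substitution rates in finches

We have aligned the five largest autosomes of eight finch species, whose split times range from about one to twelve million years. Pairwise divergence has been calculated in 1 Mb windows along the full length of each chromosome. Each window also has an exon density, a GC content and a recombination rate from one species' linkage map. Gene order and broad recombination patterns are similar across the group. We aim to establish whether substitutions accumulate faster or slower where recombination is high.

We will analyze interiors separately because heavily recombining, rapidly diverging ends can make the overall relationship positive even when the interior relationship is negative.

1. We will plot divergence along each chromosome at increasing split depths to locate any terminal upturn.
2. For every pair, we will calculate the divergence–recombination covariance for the whole chromosome and its middle half, moving the cutoff around the upturn to test the sign.
3. We will plot both against split time. Each slope estimates twice the covariance between substitution rate and recombination. Correlations can mislead because the spread of divergence grows with time.
4. We will check whether exon density or GC content explains the trend. Larger ancestral populations are an unlikely explanation if the change far exceeds present-day diversity–recombination covariances.
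5. Intervals will come from resampling identical blocks across pairs, since pairs share history.

Both results will be reported. A negative, falling interior covariance would indicate slower substitution at higher recombination, consistent with purifying selection, although mutation rate variation remains possible. Evidence for this reversal is mixed across labs, so each chromosome must be tested.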